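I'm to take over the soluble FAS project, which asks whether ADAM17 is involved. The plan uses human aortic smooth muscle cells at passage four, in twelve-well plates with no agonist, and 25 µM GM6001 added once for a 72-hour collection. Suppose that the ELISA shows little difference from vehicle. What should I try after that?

I'd be tempted to push harder, and then to believe the negative once I had pushed hard enough. But that treats the amount of blocker added as a measure of the blocking achieved. Without independent evidence that the target has stopped working, a larger dose just gives me another ambiguous result.

Here, escalation would mean 50 µM GM6001 changed daily, and then perhaps 10 µM BB-94. Even those regimens only dent constitutive FAS release in these cells, although it relies substantially on ADAM17. I couldn't have deduced that, and no one has an established explanation. I'd feel thorough while discarding a real contributor.

Since no such drug result can rule ADAM17 out, I'll go to stable knockdown. I need two separate lentiviral shRNAs and a non-targeting control. Two days after transduction, I'll select for two days in about 1.2 µg/ml puromycin, adjusted by kill curve, and rest the cells for two more. I'll check ADAM17 protein on either side of the 72-hour collection and measure FAS in the medium, per cell. Sister cultures will get TIMP-1, TIMP-2, TIMP-3 or empty adenovirus, titrated against caspase-3 activity, to see whether TIMP-3 alone inhibits. If both shRNAs bring FAS down, ADAM17 stays, however feeble GM6001 looks.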